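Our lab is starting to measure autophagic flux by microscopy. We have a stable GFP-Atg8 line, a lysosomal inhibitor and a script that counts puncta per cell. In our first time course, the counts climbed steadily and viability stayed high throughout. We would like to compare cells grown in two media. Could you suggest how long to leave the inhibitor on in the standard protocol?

Let two strains decide. Wild type gives the minimum exposure, and a matched mutant that forms no autophagosomes gives the maximum. A steady climb in living cells is insufficient, because inhibitors can also drive the reporter into aggregates or onto other membranes.

Express your reporter in the mutant and repeat the time course with both strains, in both media, with inhibitor and vehicle. Do this three times independently, verifying lysosomal impairment in parallel. At every point, subtract the vehicle mean from the inhibitor mean.

The window opens once lysosomes are impaired and the wild-type difference is reproducibly positive. It closes when the mutant's difference moves away from zero, or sooner if counts saturate or cells decline. Adopt one time inside it for both media, even though waiting would give more puncta. Check at that time that the mutant's confidence interval rules out a change large enough to alter your conclusion.

If there is no window, try another dose or inhibitor. Confirm your eventual result with a different blocking mechanism, timed in the same way.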